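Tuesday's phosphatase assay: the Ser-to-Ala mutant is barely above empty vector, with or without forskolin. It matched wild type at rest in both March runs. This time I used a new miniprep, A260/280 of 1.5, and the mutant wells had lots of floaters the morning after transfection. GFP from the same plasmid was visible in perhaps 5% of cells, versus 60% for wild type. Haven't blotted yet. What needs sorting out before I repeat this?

The new miniprep needs replacing first. An A260/280 of 1.5, floaters and 5% GFP all point to dirty DNA causing a toxic, inefficient transfection. With about a twelfth as many expressing cells as wild type, even a fully active mutant would sit near empty vector, so Tuesday's run says nothing about the serine or the forskolin response.

Clean DNA should read about 1.8 to 1.9. The low ratio suggests protein or, if it was used, phenol carryover, and the concentration may be overestimated, which would also upset the ratio of DNA to reagent. Endotoxin could add to the toxicity and won't show in that reading. Retransform from the March stock and make endotoxin-free midipreps of mutant, wild type and empty vector together. Look for an A260/230 around 2 or above, and run about 200 ng uncut and digested to check for mostly supercoiled plasmid with the right fragments. If Tuesday's prep came from a new colony, sequence it, since a wrong or rearranged clone is the other possibility.

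Blot Tuesday's lysates, if any remain, for the phosphatase and a loading control. A faint or absent mutant band would confirm the expression problem. Don't try to save the result by normalizing to it, because the activity is too near background and the cells were sick.

Before the full assay, do a small transfection comparing the fresh mutant prep, Tuesday's prep, any leftover March DNA and wild type, using the same cells at 70 to 80% confluence. If only Tuesday's prep fails, discard it and carry on. If the fresh, sequence-verified mutant also kills cells, try half the DNA and reagent and harvest earlier, though the March runs make toxicity from the mutant itself unlikely.

For the repeat, go ahead only when the monolayers look healthy and the GFP percentages are similar. Run all three constructs with vehicle and forskolin, subtract the empty vector signal, and normalize to phosphatase protein from the same samples.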